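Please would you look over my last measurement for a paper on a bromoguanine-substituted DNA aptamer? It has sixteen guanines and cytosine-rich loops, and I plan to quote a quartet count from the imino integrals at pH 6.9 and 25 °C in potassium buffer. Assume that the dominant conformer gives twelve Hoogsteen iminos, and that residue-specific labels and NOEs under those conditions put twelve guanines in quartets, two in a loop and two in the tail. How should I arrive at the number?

Use the ordinary integration at pH 6.9.

A neutral spectrum can undercount when loop cytosines cap a quartet. In the brominated fold AQU, such a quartet is present but shows no imino signal near pH 7. If your four remaining guanines were unaccounted for, they could be forming a layer of that kind, and I would ask you to titrate the folded sample down to pH 4.

Your labels and NOEs, however, locate all sixteen guanines under the very conditions you are reporting. The four that give no Hoogsteen imino are in a loop and the tail, so they cannot also be forming a silent quartet. A pH series would add nothing to this count.

Record a well-relaxed 1D spectrum in the same buffer at 25 °C. Sum the dominant conformer's Hoogsteen imino area, leaving out any minor species, and call it A. Use one of its resolved single-proton peaks for a. With twelve protons' worth of signal, A/(4a) comes to three, so state three quartets in the paper and cite the assignments alongside the integral.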